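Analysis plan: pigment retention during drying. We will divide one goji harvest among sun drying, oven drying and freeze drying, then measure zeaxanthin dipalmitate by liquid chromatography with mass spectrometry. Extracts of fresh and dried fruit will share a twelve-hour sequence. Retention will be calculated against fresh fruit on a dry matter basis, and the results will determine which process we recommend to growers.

The customary choice would be a refrigerated autosampler to protect the pigment. However, in goji extracts held at 10 °C, this ester loses roughly a tenth of its signal each hour, whereas at 20 °C the signal holds steady. With fresh fruit injected first, time spent waiting would be counted as drying damage, and we could recommend the wrong process.

Any other very apolar ester added to the study will require a comparison of cold and 20 °C vials before we trust refrigeration. All retention figures will come from a tray set to 20 °C.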